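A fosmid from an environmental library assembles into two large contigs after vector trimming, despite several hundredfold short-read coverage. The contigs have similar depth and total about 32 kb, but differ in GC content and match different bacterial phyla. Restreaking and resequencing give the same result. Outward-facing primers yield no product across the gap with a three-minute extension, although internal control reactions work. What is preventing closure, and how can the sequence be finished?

My best bet is a chimeric clone containing two unrelated inserts separated by two copies of the vector. Short-read assembly collapses the copies and trimming removes them, leaving two contigs. Each gap is then a whole vector of about 8 kb, too long for your PCR. The total of about 48 kb also fits lambda packaging.

Map the untrimmed reads from the restreaked clone to the vector and both contigs, then look for these signs:

- All four contig ends should join vector, rather than just two.
- The vector should have about twice the insert depth, though coverage bias makes this only suggestive.
- PCR pairing each outward primer with the appropriate vector primer should give a short product, which you can Sanger sequence.

To finish it, send an induced prep for nanopore sequencing, specifying a possible 48 kb construct with a duplicated backbone. Assemblers can collapse the copies, so check reads spanning each entire vector with insert on both sides. Alternatively, use a long-range polymerase with a 10 minute extension. Confirm with an enzyme that cuts once per backbone and nowhere else, which should give two fragments summing to the assembled length.

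If only two ends join vector and its depth matches the inserts, suspect a long repeat or an unamplifiable stretch within a single chimeric insert. Long reads should resolve that too.

If the double vector is confirmed, your contigs are probably already complete, though cloning may have truncated genes at their edges. Annotate, classify and deposit them as separate fragments, and subclone each if you need to assign an activity.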